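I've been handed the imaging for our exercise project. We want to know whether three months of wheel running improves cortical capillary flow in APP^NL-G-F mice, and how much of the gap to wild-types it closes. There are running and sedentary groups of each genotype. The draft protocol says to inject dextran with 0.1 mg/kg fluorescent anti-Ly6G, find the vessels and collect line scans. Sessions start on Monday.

My first thought was that a label shared by all four groups must cancel out. But this one can raise flow in these mutants without depleting neutrophils, probably by making them less sticky. Wild-types have hardly any plugs to lose. I could be partly closing the very gap I'm meant to measure. If running also clears stalls, the label might hide some of its benefit, although that is my conjecture.

So I'll split the injection. Dextran goes in first, followed by line scans and movies for counting stationary shadows. Those data will supply both the genotype deficit and the exercise effect. Antibody goes in at the end, for cell identity. I won't treat later stall counts or durations as baseline values, even if plenty of neutrophils stay put.

Does it happen in our hands? The low-dose evidence is slim, and other labs get mixed results. I'll give some mice in every group isotype instead, revisit the same vessels through a normal session, and test whether the antibody response, beyond drift, depends on genotype or running.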